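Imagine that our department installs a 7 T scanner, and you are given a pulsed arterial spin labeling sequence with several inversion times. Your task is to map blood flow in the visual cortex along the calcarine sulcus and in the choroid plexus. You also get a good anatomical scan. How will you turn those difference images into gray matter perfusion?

Many of you will reach for a regression on gray and white matter. But your voxels also contain cerebrospinal fluid, or CSF, and that model hands any signal in the fluid to tissue. Changing the magnet or the labeling doesn't change that arithmetic.

So bring three fraction maps into perfusion space. At every inversion time, take a five-by-five in-plane kernel and solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares. That is, the difference signal is the sum of each fraction times its compartment's signal. Perfusion comes from mGM.

How much does it matter? In smoothed images of healthy adults at 3 T, estimates fall beside fluid, and the change is about a tenth in cortex and three tenths in the plexus. Don't assume those sizes at 7 T. Run the fit both ways to see how much yours move.

You will be tempted to call mCSF blood–CSF exchange. It peaks far earlier than true CSF signal, most likely because arteries contaminate it. Keep it in the model, and take your answer from mGM.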